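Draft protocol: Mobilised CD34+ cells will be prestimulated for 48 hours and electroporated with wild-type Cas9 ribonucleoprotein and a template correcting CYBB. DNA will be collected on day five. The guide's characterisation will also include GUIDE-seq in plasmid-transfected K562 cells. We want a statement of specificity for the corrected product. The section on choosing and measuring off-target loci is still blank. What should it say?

Comments: Your only discovery step takes place in something other than the product. A model pushed hard to show faults is easily taken to show all of them. Yet that holds only if detection is complete and the weak points stay the same between model and product.

Neither is assured here. Rare breaks can escape tagging in K562 cells, and the order of susceptible sites can change in CD34+ cells, possibly because chromatin, repair and delivery change too. Borrowing the K562 list could make the product look cleaner than it is.

Indeed, primary cells can lack detectable indels at every GUIDE-seq hit and still have them at sites identified only by sequence similarity. The evidence is too limited to say how commonly, so test both kinds:

1. Search the genome with COSMID, allowing up to three mismatches in the 19 PAM-proximal bases.
2. Combine these sites with the GUIDE-seq hits, retaining any that are negative in K562.
3. Deep-sequence them all in CD34+ cells given the intended nuclease, dose and delivery, with matched controls.
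4. Confirm faint signals in independent donors.
5. If sites are edited, try high-fidelity Cas9 and resequence, checking on-target editing, template integration and viability.
6. Report how sites were nominated, the number tested with each nuclease, and the detection limit.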